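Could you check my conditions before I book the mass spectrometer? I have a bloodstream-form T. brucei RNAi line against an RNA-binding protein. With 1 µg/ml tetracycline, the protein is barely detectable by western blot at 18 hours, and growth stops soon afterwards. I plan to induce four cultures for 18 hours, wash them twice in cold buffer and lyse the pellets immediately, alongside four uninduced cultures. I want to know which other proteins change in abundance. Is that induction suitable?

Yes, keep your 1 µg/ml tetracycline. You already know that it depletes the protein by your harvest time.

I would advise differently if the washed cells were going back into culture to see whether the arrest lifts. Traces of a large dose could then sustain RNAi, and you would want the lowest fully arresting dose of doxycycline, found by titrating around 300 pg/ml. Your pellets are lysed immediately, so there is no recovery period for residual drug to distort.

Grow four independent starter cultures with tetracycline-free serum, and split each into an induced flask and a solvent control. Seed them so that the controls are still growing exponentially at 18 hours. Harvest equal cell numbers, wash them identically to remove serum proteins, and lyse as planned. Check depletion by blotting a little of each lysate, then randomise the injection order and analyse the samples as pairs. Some changes may be secondary to slowing growth, so treat the hits as candidates until you have evidence of direct regulation.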